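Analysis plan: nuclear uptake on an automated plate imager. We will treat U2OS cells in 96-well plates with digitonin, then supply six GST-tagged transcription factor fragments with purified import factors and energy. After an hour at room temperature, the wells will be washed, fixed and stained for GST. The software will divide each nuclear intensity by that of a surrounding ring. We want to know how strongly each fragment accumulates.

We will include 0.01% Triton X-100 in every transport mix. Without it, cargo can cling to cytoplasmic remnants through washing, brightening the ring and understating import. This trace can suppress sticking slightly better than 1% BSA while nuclei still accumulate cargo.

Because the evidence is limited, pilot wells will compare Triton, 1% BSA and neither. We will adopt the cleanest condition whose nuclei exclude anti-PARP antibody after the full hour, staining without detergent and using 0.25% Triton as the positive control. We will not assume that 0.1% BSA suffices.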